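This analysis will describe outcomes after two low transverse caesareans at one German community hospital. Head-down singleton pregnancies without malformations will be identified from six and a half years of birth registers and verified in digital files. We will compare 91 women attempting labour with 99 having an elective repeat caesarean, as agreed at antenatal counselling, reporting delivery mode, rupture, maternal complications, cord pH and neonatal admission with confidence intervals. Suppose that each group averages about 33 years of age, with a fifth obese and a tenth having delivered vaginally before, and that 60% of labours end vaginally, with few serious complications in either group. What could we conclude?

Because delivery plans were agreed at counselling, the first question is whether the labour group was filled with favourable candidates. Previous vaginal birth strongly predicts success, so steering such women towards labour could flatter the result. However, they make up only a tenth of each group, which shows no such enrichment. The arithmetic also limits their influence. About 55 of the 91 labours ended vaginally, and even if all nine or so women with a previous vaginal birth succeeded, the remainder would have a rate of 46 in 82, or 56%. That barely changes the finding. Age and obesity are also balanced. Selection on other features, such as the reasons for the earlier caesareans, remains possible, but it does not invalidate a description of women counselled and accepted for labour at this hospital.

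The second question is how much reassurance a few complications can provide. With no events among 91 women, the upper 95% confidence limit would still be roughly 3 to 4%. Rupture during labour after two caesareans is of the order of 1 to 2%, so only one or two cases would be expected, and a clinically important excess over elective surgery could go undetected. This limits claims about rare harms, although the sample is adequate for estimating delivery mode and broadly comparing cord pH.

The supportable conclusion is that, among women selected and counselled at this hospital, labour after two low transverse caesareans ended vaginally in about 60%, with a 95% confidence interval of roughly 50 to 70%, and serious complications were uncommon under either plan. That success is not explained by previous vaginal births. With emergency caesareans kept in the labour group, the results support offering a trial of labour to similar women in a similarly equipped unit, without establishing equal risks of rupture or rare neonatal injury.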